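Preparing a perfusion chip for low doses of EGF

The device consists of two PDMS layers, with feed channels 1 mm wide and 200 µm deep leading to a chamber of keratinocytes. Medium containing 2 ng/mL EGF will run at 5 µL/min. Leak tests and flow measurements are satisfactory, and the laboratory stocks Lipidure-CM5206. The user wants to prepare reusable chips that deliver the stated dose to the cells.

**Remedy:** Apply the Lipidure, an MPC copolymer, at 0.5 wt% in 1:9 (v/v) ethanol/chloroform.

**Reason:** Bare PDMS takes dilute protein out of solution. Dissolving the polymer in ethanol alone is tempting, but the resulting walls can adsorb about as much as untreated ones. Chloroform swells PDMS, which probably lets the chains enter the surface and become trapped on drying.

**Procedure:**

1. Complete all plasma bonding.
2. In a fume hood, dissolve 71 mg of polymer in 1 mL absolute ethanol plus 9 mL chloroform. For other batches, multiply the solvent mass by 0.005/0.995.
3. Set the contact time on a spare chip. Begin with a brief exposure and look for warping or separating layers.
4. Fill and drain the feed channels with glass and PTFE equipment, since chloroform attacks polystyrene and acrylic. Keep the solution off the cell attachment area.
5. Dry until the chip regains its dimensions and stops losing mass, because leftover chloroform harms cells. Overnight venting followed by vacuum is an unvalidated starting point.
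6. Sterilise, then rinse with buffer before introducing medium.

**Verification:** Run medium with about 0.2 mg/mL FITC-BSA through matching untreated, ethanol-coated and ethanol/chloroform-coated channels for three hours at 5 µL/min. Rinse with water and take confocal images at fixed settings. Residual adsorption is (coated − background)/(untreated − background). Expect only the ethanol/chloroform channel to fall clearly below 1.

**Reuse and limits:** Blocking withstands ethanol washes and heat sterilisation, but verify it again after your cleaning routine. The evidence is limited to labelled albumin and this polymer grade, so also measure outlet EGF with 2 ng/mL at the inlet. If recovery remains low, consider binding to any collagen in the chamber.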